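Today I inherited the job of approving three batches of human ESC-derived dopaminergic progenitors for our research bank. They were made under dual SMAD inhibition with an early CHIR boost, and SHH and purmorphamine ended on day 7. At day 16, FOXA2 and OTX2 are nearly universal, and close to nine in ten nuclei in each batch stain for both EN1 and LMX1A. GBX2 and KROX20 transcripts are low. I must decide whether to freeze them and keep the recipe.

The day 7 stop makes me pause briefly. Removing purmorphamine that early can leave EN1 low while FOXA2, LMX1A and OTX2 look excellent. If I had only those three counts, or if EN1 were scarce, I would want to compare this schedule with continuous exposure.

However, EN1 has already been counted together with LMX1A, against all nuclei, and it is high in every batch. There is no hidden shortfall. That fits the recipe, because an early WNT boost can induce EN1 with shorter Hedgehog exposure. Extension would probably add little. Nearly universal OTX2 and low GBX2 and KROX20 also argue against the EN1 coming from anterior hindbrain.

I will approve freezing and leave the recipe alone. I will complete the usual sterility and mycoplasma checks, thaw one vial per batch to measure recovery, and mature those cells to confirm that TH-positive neurons keep EN1 and FOXA2. The EN1/LMX1A count will stay on our release sheet, so I will notice if a later batch behaves differently.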